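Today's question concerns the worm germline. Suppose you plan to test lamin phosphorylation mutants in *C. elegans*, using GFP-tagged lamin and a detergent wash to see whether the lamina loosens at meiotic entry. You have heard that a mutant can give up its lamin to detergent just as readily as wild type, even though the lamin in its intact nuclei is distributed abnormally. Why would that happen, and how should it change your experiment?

Start with wild type, where two things change at meiotic entry. Lamin becomes extractable, and its brightness at the nuclear rim falls relative to the interior. Both changes need the kinase CHK-2 and the phosphorylation sites on either side of the lamin rod domain. Take away CHK-2, or all eight sites, and neither occurs, so detergent catches those defects.

Now change only Ser32 and Ser403 to alanine. That lamin washes out much as usual, but the normal fall in the rim-to-interior ratio is missing. The worms are viable too, although their heterochromatin is abnormally peripheral.

Why does it still wash out? Probably the phosphorylation that remains is enough. It is tempting to conclude that the ratio is just a finer gauge of phosphorylation, but we don't know that, since separate sites might govern the two changes. Either way, extraction misses this mutant, so you need the ratio as a main readout.

Take about five unextracted gonads from your mutant and five from wild type with the identical tag. Collect single confocal planes of mitotic and transition-zone nuclei. With the genotypes hidden, subtract background and divide rim intensity by interior intensity. Then, for each gonad, divide the mean transition-zone ratio by the mean mitotic ratio. Check that wild type comes out below one. Compare the genotypes directly, counting gonads as replicates, and image more if the confidence intervals are wide.

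Use other gonads for extraction, which helps you grade severity. Give them 5 min in 0.5% Triton X-100 in PBS, fix for 10 min in 2% formaldehyde, and image within 24 h. Express early meiotic rim signal as a percentage of mitotic rim signal. Stay early, because even normal lamin resists detergent again by mid-pachytene.

If both assays match wild type, report no detectable effect in those assays. If extraction matches but the fall is smaller, call your mutant partially defective.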